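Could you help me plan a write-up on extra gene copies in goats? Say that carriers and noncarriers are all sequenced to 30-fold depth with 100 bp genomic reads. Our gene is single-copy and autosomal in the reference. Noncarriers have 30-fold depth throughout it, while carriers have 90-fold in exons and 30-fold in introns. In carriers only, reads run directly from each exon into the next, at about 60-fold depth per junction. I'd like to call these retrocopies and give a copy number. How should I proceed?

You can call them retrocopies. Exon-only excess can mislead when short-read coverage is the sole evidence, since duplicates with introns can give the same profile. Your reads also cross every exon-exon junction, at a depth that accounts for the whole excess. That is direct evidence of the structure, so the usual analysis applies.

1. **Scale the depths.** Divide each goat's local depth by its genome-wide mean. Carrier exons give 90/30 = 3. Carrier introns give 1, as does the whole gene in noncarriers.

2. **Form the ratio.** Divide carrier scaled coverage by noncarrier scaled coverage to obtain R. This is 3 for the exons and 1 for the introns.

3. **Estimate the extra copies.** The locus is single-copy and diploid, and noncarriers sit at the expected baseline, so use 2R − 2. You get four extra copies per diploid genome, in addition to the two copies of the parent gene.

4. **Present the junction evidence.** At 30-fold diploid coverage, each copy contributes about 15-fold depth. Four intronless copies should contribute about 60-fold at each junction, which is what you describe. It also equals the exon surplus of 90 minus 30. Give this agreement the most space in the write-up, because it shows that the joined copies explain the amplification.

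5. **Draw the figure.** Plot scaled coverage for both groups above the gene model. Add an arc for each exon-exon junction and label it with its depth, so that readers can see the count and the structure together.

6. **State the result.** Report that carrier goats have approximately four retrocopies of the gene per diploid genome, supported by threefold exon coverage and matching carrier-specific reads across every junction.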